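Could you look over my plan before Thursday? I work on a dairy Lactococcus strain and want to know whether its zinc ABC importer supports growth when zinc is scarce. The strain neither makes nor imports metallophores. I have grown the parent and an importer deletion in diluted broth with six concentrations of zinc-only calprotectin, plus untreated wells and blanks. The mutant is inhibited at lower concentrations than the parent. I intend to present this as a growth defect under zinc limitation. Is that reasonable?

Yes, go ahead. The zinc-only variant can exaggerate an importer's role when cells also obtain zinc through a broad-spectrum metallophore, because the manganese and iron left free appear to hinder that second route. Such cases call for wild-type protein. Your strain has no metallophore route to hinder, so the variant suits your question.

Subtract blanks, then divide each strain's treated optical density by its untreated value to get R. Plot 1 − R(mutant)/R(parent) at each concentration, and label it as the defect under zinc limitation imposed by this variant.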